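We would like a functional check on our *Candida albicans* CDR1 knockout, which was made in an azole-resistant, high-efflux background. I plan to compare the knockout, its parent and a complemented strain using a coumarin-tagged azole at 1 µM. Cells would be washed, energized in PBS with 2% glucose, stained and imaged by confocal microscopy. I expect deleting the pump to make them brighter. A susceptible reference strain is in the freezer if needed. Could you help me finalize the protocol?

Move the staining into YPAD, and thaw that reference strain. At 1 µM, this probe leaves even susceptible *C. albicans* dark in PBS with glucose. Your knockout could lose most of its efflux and still look just like its parent. In YPAD, susceptible cells label while high-efflux cells stay dark, presumably because the azole builds up during growth and ergosterol synthesis.

1. Check the media with your strains. Divide growing reference and parent cultures among PBS, PBS with 2% glucose, and YPAD. Give them 1 µM probe for two hours and image alongside unstained cells. You want a labeled reference and a dark parent, and YPAD is the first choice for getting them.
2. For the main experiment, dilute overnight cultures of all four strains 1:50 in YPAD and shake for two hours at 30 °C.
3. Add probe straight to the cultures at 1 µM, raising the dose only if needed for clear labeling. At 10 µM, staining saturates by two hours, which could hide a partial phenotype.
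4. Load every strain for two hours, staggering the starts to suit the microscope. With the more potent enantiomer, signal in susceptible cells rises sharply beyond about 150 minutes, so a late sample could exaggerate the difference.
5. Wash and mount in PBS. Keep laser power and gain fixed, subtract unstained background, and repeat with independent cultures.
6. Check the susceptible reference first in every run. If it is dark, a dark knockout tells you nothing, and the run needs repeating.
7. Measure azole minimum inhibitory concentrations separately. Brightness does not track those values across strains, so the images cannot establish that susceptibility has been restored.

Accept the accumulation phenotype as confirmed if the reference labels, the knockout is reproducibly brighter than its parent, and complementation brings the signal back down.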